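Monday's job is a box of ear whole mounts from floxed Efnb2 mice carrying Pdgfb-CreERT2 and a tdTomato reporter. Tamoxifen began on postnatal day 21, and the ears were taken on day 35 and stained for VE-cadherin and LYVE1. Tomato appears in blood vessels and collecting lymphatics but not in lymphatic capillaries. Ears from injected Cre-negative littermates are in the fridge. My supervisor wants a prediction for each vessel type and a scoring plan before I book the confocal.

Following the red signal would mislead me here. I expect disrupted collector junctions and normal dermal blood vessel junctions. I also expect disorganized capillary buttons, because those capillaries feed damaged collectors. Two weeks is enough, with no extra challenge. I should look for irregular, broken VE-cadherin patterns without assuming that they become neat zippers.

So the littermate ears must come out of the fridge. Tomato-negative capillaries in the mutants are an experimental group and cannot supply my baseline.

I will assign segments using blind ends, valves and position, because mutant collectors may turn on LYVE1. For collectors, I will calculate each mouse's fractions of linear, thick or reticular, jagged, and discontinuous junctions. For capillaries, where gaps are normal, I will compare button length, spacing and orientation with control ranges. I cannot predict the fraction affected, as the evidence is only qualitative.

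If buttons are abnormal, I will confirm that those cells escaped recombination and request earlier harvests and a tracer assay. Those will show whether collectors fail first and whether drainage actually suffers.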